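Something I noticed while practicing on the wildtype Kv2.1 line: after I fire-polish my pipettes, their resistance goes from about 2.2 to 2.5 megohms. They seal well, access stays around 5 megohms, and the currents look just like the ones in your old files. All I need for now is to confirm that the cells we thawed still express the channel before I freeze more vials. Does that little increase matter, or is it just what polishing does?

That's just what polishing does. The heat smooths the rim and narrows the opening slightly, so a rise from 2.2 to 2.5 megohms is expected. With good seals, steady access around 5 megohms and currents matching the old files, there's nothing to change.

Large Kv2.1 currents do produce a voltage error across that access resistance, so use about 80% series resistance compensation when you move on to measuring activation curves. It won't affect your conclusion that the channel is there.

Save traces from a handful of cells, noting the passage number and current density as a reference for the next thaw, and go ahead and freeze your vials while the passage is low.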